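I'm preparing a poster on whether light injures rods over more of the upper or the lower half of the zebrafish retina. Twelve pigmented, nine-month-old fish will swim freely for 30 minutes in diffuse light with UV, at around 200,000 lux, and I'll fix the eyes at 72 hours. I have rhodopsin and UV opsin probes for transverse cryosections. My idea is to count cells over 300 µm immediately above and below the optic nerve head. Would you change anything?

Yes, change where you divide the retina. The nerve head belongs to the lower, ventral half, so your windows don't represent the two halves. They will show rods missing only above the nerve. From the true middle of the arc, though, the central rod band stretches roughly threefold farther down than up, stopping short of the ventral periphery.

Image each section in full, trace it between the two margins, and put a mark at half the traced length. Set the rod borders using a rhodopsin signal reduction of at least 50%. Then measure from your mark to the border on each side, and give each distance as a percentage of the half arc. Call that axis "lesion extent", as it isn't a percentage of rods lost.

Draw separate borders for UV cones. Their wider lesion comes out mainly dorsal by either approach, but your lower window would miss substantial ventral damage.

Any window counts you keep should be captioned as dorsal or ventral to the nerve. Build the poster's main figure from the midpoint measurements.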